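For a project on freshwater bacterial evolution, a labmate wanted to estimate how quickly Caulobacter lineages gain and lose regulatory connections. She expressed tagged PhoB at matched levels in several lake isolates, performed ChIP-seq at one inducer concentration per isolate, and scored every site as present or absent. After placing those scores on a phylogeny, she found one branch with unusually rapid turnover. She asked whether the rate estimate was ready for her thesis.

Rebuild the scores first, using ChIP-seq at low and roughly fourfold higher induction in every isolate, alongside Phos-tag measurements. Despite matched protein, phosphorylation can vary about fivefold, hiding sites in more or less phosphorylated isolates and mimicking evolutionary turnover. Score presence at either dose under common thresholds. Examine each site's enrichment against phosphorylation, with promoters and non-promoters separated, and draw no conclusions from peak counts. Mark doubtful absences as unknown, then refit the rates. Reports from other groups are mixed, so check whether disabling the kinase in the most phosphorylated isolate reproduces the apparent gains and losses.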